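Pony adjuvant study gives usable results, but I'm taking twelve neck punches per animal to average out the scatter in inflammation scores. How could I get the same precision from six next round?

Your best bet is to make each punch hit the centre of its reaction, then measure the inflammation on a continuous scale. Six punches will match twelve if you halve the variance per punch, which is plausible if much of the scatter is technical.

Assuming these are intradermal sites, I'd suspect placement first, because the infiltrate can fall away within a few millimetres. Clip two or three days ahead, have one person inject a fixed volume, typically 0.1 ml, and replace any injection that leaks or fails to raise a bleb. Mark the bleb's centre, since it sits beyond the needle hole. Take an 8 mm punch to a consistent depth and bisect it after fixation.

Next comes the reading, since a 0 to 4 grade discards real differences. Scan three levels about 200 µm apart and count cells per square millimetre in QuPath, blinded and over a fixed dermal depth, averaging to one value per punch. Position on the neck also contributes, so keep sites about 5 cm apart, put every treatment and the control on each pony, and rotate their positions.

Your existing material will show which fix matters most. Take about 20 blocks, including replicate sites, score the original slides twice blind, and cut the extra levels. Disagreement between readings points to scoring, differences between levels point to sectioning, and consistent blocks that disagree with their replicates point to injection or placement. If you shaved and scrubbed the sites, check the controls for small ulcers and inflammation, which can persist for days and may add scatter, and try gentle clipping instead if you find them. Then remeasure a few complete ponies and repeatedly draw six punches from each, balanced across treatments. If the standard error of your treatment difference matches the old one from twelve, you can cut down with reasonable confidence.

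If it falls short, spend all six punches on your most informative time point and follow the time course with calipers or ultrasound. Should most of the variation prove to be in how different ponies respond, halving the punches will cost little, and an extra animal or two will help more.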